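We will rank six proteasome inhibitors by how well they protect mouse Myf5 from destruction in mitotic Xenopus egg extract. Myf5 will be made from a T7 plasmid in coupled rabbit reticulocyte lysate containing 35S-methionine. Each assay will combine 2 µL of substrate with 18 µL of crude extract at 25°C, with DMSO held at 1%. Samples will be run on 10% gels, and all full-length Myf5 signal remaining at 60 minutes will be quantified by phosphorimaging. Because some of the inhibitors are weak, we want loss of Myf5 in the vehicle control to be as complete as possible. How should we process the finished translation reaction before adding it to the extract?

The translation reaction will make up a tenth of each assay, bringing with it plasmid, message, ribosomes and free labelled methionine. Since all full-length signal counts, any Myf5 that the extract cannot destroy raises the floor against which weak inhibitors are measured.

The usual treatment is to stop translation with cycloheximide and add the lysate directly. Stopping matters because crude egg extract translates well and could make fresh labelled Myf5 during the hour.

Stopping synthesis does nothing about what happened to the protein while it was being made. Could some Myf5 enter the extract already on its way to a resistant form? Reticulocyte lysate phosphorylates many of its products, and a protein destroyed in mitosis may well be sensitive to such marks. Neither cycloheximide nor desalting would erase them.

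I could not predict their effect from the facts given. There is experimental evidence, though limited, that Myf5 is either destroyed or converted to a stable hyperphosphorylated species, and that phosphates acquired during translation tend to hasten the conversion. Starting without them leaves longer for destruction, while the crude extract's own kinases provide the phosphorylation needed to trigger it.

Soluble phosphatase would travel into the assay and attack mitotic phosphoproteins, so the enzyme needs to be removable.

I would treat the finished translation with alkaline phosphatase attached to agarose for 30 minutes at 37°C, take out the beads with a spin column, and add 2 µL of the eluate to each assay. Keep one portion untreated for a single vehicle comparison, counting all phosphorylated forms at 60 minutes. I am fairly sure that loss will be more complete, but only that comparison will give the size of the gain.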